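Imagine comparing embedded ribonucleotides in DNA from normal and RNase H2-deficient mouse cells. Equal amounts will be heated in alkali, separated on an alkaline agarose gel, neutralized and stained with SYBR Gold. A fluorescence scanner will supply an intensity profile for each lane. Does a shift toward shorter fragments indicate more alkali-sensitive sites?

A hasty reading can mistake dye impurities for incorporation when DNA is polymerase-labeled with near-infrared dUTP. Limited experience shows that such impurities can run near genomic DNA, which calls for no-polymerase controls and, where needed, column cleanup.

Here, however, the signal arises without dye-dUTP. Alkali cuts at ribonucleotides, electrophoresis sorts the fragments, and staining reveals them. A strand of length L cut n times yields fragments averaging L/(n + 1), so more sites mean shorter fragments. Read the profiles as usual, with no cleanup for dye impurities.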